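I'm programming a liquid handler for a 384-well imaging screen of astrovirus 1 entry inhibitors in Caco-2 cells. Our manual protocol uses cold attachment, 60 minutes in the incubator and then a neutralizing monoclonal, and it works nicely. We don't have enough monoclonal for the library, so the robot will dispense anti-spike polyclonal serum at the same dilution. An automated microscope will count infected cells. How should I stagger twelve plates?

Best answer: The switch from monoclonal to serum means your 60 minutes is no longer calibrated. The time virus takes to become resistant depends partly on the antibody used to stop it. With astrovirus 1, serum can push the midpoint from about one hour to about two, even though half the genomes are released in under an hour. Keeping the old schedule could shrink your control signal and obscure hits.

Run one compound-free pilot on the robot, with the final serum dilution, contact time and temperature. Dispense after 0, 30, 60, 120, 180 and 240 minutes of warming. Divide infected-cell counts by those from matched wells receiving no antibody, and verify that immediate addition blocks nearly everything. Interpolate where the ratio hits one half, widening the range if you haven't bracketed it.

Then offset the plates by at least the slowest handling step, so each gets exactly that interval. Include no-antibody wells for every compound.

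If a pilot is impossible, program two hours. That is only a starting estimate, since too few antibodies have been characterized to say that sera always give longer times.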